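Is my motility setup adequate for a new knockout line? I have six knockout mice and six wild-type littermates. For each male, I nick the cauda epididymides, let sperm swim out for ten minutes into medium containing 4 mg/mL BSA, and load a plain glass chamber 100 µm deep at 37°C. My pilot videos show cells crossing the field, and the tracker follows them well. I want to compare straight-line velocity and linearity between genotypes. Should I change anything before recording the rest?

Your setup is suitable, and you can go ahead with plain glass.

The surface becomes a serious concern when mouse sperm have been ejaculated, as in a uterine flush taken soon after mating. Most of those cells cling to glass by the head even with BSA present, probably because accessory gland secretions alter them. They go on beating and drag down the measured velocity, so such samples need a nonadhesive surface checked with fresh ejaculate.

Your sperm come straight from the cauda and have never met those secretions. In medium with albumin, usually fewer than one in ten such cells stick. This is the preparation that standard mouse protocols were designed for, so follow the usual routine.

1. Keep the medium, BSA concentration and ten-minute swim-out identical for all males.
2. Dilute each suspension in the same warm medium to a similar concentration, low enough that paths rarely cross.
3. Load gently with a wide-bore tip, hold the chamber at 37°C, and let any drift settle.
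4. Record several fields at a fixed time after collection, using the same frame rate and tracking settings throughout. Alternate genotypes within each session.
5. Play back some tracks as ordinary quality control. Apply one rule to debris, collisions and the occasional stuck cell, preferably without knowing the genotype.
6. Obtain straight-line velocity (VSL) and curvilinear velocity (VCL) for each motile cell, and calculate linearity as VSL divided by VCL. Record the percentage of motile cells too.
7. Summarize each male separately and compare the six knockout values with the six wild-type values, since the animal is your experimental unit.

Nothing you describe calls for the extra work of coating the chambers.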